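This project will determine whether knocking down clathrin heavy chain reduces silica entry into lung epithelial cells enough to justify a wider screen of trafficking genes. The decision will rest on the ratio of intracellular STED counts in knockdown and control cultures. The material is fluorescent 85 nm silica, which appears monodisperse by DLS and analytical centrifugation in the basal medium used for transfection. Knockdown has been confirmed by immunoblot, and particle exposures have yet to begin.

The ratio will be calculated only from cultures exposed with serum. In basal medium, silica can agglomerate on membranes despite passing both suspension tests. Micrometre-sized deposits saturate the photodiodes and resist watershed splitting, while reduced excitation conceals single particles. Neither term of the ratio would then be a usable count.

Both groups will receive 9 × 10¹⁰ particles/mL, about 50 µg/mL, freshly diluted in DMEM with 10% fetal bovine serum. After 5 hours at 37 °C, cells will be washed twice and fixed.

Dispersion will be accepted on the basis of cell images. As these conditions are not established for transfected cells, each group must yield a pilot coverslip with discrete spots and no large surface deposits. Failure in either group will prompt a lower dose in both. Lactate dehydrogenase release will be used to check membrane integrity.

Whole-cell stacks will undergo deconvolution, Otsu thresholding, and watershed separation. We will divide the mean number of fully internal objects per knockdown cell by the control mean. Objects may contain several particles, and any recommendation to screen will concern uptake in serum.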